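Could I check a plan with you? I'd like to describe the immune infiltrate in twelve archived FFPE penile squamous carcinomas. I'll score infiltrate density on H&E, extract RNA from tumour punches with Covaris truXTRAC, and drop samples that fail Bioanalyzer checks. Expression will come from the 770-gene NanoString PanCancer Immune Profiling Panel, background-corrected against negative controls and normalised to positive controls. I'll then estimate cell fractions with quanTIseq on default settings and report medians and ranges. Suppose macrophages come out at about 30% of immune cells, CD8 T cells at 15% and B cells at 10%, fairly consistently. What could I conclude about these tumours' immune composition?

The quantity of interest starts as cells in a tumour. Punching leaves behind unsampled margin and stroma, so the result describes the punched regions. Fixation fragments and crosslinks the RNA, and extraction loses some, but NanoString's short targets tolerate this well. Degradation is therefore a modest concern in samples that pass a fragment-size check.

The major loss comes at hybridisation, where every transcript outside the 770-gene panel is left behind. quanTIseq fits expression to a fixed signature of roughly 150 genes derived from RNA-seq, and the panel was not designed around that signature. Only the shared genes enter the fit. With many distinguishing markers absent, signal from one cell type can be assigned to another or to the uncharacterised remainder, and the program can still return plausible fractions.

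The surviving counts then change meaning. quanTIseq expects transcripts per million across the transcriptome, whereas these counts reflect individual probe efficiencies and are rescaled within an immune-enriched panel. Positive controls correct lane-level variation, but do not make different genes comparable with the reference. Expressing results as a share of immune cells removes a common scale factor, but leaves gene-specific distortion and missing markers. These errors could readily be as large as the gap between 15% and 10%, or reorder the populations. Because every sample shares them, consistency offers little reassurance.

The figures of 30%, 15% and 10% therefore cannot be reported as the tumours' immune composition, and even their ranking is unestablished. The data can support H&E infiltrate density and, after housekeeping normalisation, panel-specific marker scores comparing the same cell type between tumours. For composition, stain sections for CD68 or CD163, CD8 and CD20, with CD45 as the denominator. Using quanTIseq would require checking signature coverage and validating against those counts, or switching to FFPE-compatible whole-transcriptome sequencing.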